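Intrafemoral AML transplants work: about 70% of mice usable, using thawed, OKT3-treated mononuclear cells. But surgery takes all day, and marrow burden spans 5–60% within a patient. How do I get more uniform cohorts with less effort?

Try tail vein injection, then randomize on measured burden. It takes minutes per mouse and removes variation from needle placement and leakage, although weak engrafters may take less well.

Pilot two or three known engrafters with about five mice per route. I'd give 1 to 5 million viable cells in 150 to 200 µl, keeping your OKT3 and conditioning unchanged. Pool the vials, filter, remix between mice and use age-matched recipients of one sex, as female NSGs generally engraft better. Warm the tails and record any imperfect injections.

Check which bone your 5 to 60% comes from, too. The injected femur often runs well ahead of the others, so compare like with like.

Some spread will remain by either route. Transplant about 40% extra, aspirate marrow at 8 to 12 weeks, and enroll mice within a preset window, such as 10 to 40% human CD45/CD33 cells. Stratify by burden, let laggards enter later, and analyze response against each mouse's baseline. Blood can replace aspirates if it tracks marrow for that patient.

For repeated studies, bank pooled cells from well-engrafted mice and transplant those intravenously. Secondary cohorts are often faster and more even, but check that the key mutations persist. Keep intrafemoral injection for scarce samples and those that fail by vein. Consider CD3-depleting those weak engrafters first, since brief OKT3 treatment can let T cells survive in bone and cause GVHD. This varies between labs, so check by adding CD3 to your marrow stain.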